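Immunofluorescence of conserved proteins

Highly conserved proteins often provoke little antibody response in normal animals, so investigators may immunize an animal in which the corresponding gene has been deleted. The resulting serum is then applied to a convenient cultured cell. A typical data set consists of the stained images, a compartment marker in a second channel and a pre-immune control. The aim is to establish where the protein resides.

The usual approach is to accept marker overlap and a blank control, trusting the host's tolerance to exclude antibodies against related proteins. However, immunization can elicit antibodies to paralogs the host expresses. These are missing from pre-immune serum and may label the very same compartment.

The consequences depend heavily on abundance. When the chosen cell has little target, a weakly recognized paralog can provide nearly all the fluorescence. Therefore, first blot that exact cell type, from the same species and age, for every family member. Include a target-rich tissue and purified standards that bracket the signals.

Next, assign the bands in a tissue expressing both proteins, where each should disappear in its own knockout. Finally, stain wild-type, target-null and paralog-null cells under identical conditions. This step matters because blots do not establish how strongly a serum cross-reacts after fixation.

Withhold the localization claim until staining is shown to vanish in matched target-null cells, which settles this concern. A serum that fails can still serve for immunoblots on which the bands separate.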